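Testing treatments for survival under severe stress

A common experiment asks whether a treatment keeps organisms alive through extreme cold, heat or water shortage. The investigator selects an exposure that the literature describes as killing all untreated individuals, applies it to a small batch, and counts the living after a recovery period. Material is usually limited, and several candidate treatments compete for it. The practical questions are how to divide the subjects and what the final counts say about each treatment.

It seems economical to keep one control and attribute all survival to treatment. However, a statement of complete lethality may rest on one individual, and a repeat can leave as many as half alive even under slightly harsher conditions. An inert treatment then receives credit for them. How often this happens is poorly known, and no single survival rate can be assumed for every system.

**Examine the baseline.** Count the untreated subjects previously tested under comparable conditions. If all n died, the one-sided 95% upper bound on survival is 1 − 0.05^(1/n). It falls from 95% with one subject to 26% with ten and 10% with thirty. A change of setup widens the uncertainty, and an unknown n means an unverified baseline.

**Allow for living controls.** This is the central design decision. Estimate untreated survival from local runs, or consider a range of values. With p as the mean of the treated and untreated rates and d as their difference, each group requires approximately 16p(1 − p)/d² + 2/d subjects for 80% power at two-sided 5% significance. Rates of 75% and 25% call for about twenty per group.

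**Sacrifice treatments before group size.** A dozen subjects support one treatment and one control group, randomized six apiece. Even this minimum detects only very large effects. Smaller control groups become defensible when many recent controls have consistently died in the same setup.

**Compare subjects exposed together.** Analyze treated and concurrent control counts with Fisher's exact test. A few treated survivors beside one dead control should be reported as counts that cannot settle the question. A conclusion drawn from historical controls must remain true at their upper bound.

**Measure injury in both groups.** Select the measures before exposure. Outwardly healthy survivors can be internally damaged, so appearance demonstrates neither a treatment effect nor an absence of harm.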